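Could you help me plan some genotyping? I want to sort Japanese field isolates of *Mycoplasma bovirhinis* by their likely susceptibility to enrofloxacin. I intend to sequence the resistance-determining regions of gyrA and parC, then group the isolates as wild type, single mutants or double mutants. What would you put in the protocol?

Add parC′ as a third target. Most Japanese isolates carry this divergent homolog, and roughly half of the double mutants have their Ser80 substitution there alone. Your design would put them among the single mutants despite their high enrofloxacin MICs.

Extract DNA from cloned cultures, amplify gyrA, parC and parC′ with a separate specific primer pair for each, and sequence the products. Then assign an isolate to the low-susceptibility group when GyrA Ser83 is substituted together with Ser80 of either ParC or ParC′, numbered as in *E. coli*.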